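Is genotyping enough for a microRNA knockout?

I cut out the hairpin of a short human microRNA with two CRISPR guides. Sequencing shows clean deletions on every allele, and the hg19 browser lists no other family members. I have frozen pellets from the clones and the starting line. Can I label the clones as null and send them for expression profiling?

Best answer: Thaw those pellets and measure the mature RNA first. Genotyping shows that the DNA is gone, but the annotated gene may not be the only source. Assemblies such as hg19 lack most ribosomal DNA, and some microRNAs, including miR-1275 and miR-4466, also match transcribed parts of those repeats. Your guides would leave hundreds of such copies untouched.

Run a mature-specific RT-qPCR on the clones and the starting line, using a synthetic RNA mixture that omits your target as the blank. The normalised level in a clone divided by the parental level estimates the fraction that survives.

Also search a telomere-to-telomere assembly using just the mature sequence, as the hairpin's flanks can hide other matches. If you get extra hits, realign nascent RNA reads with multimappers allowed and ribosomal filtering off, and look for reads continuing into locus-specific sequence.

Don't discard your clones because of a hit. A repeat can be transcribed without supplying mature RNA, and the deletion may still remove the whole signal. Experience across labs is mixed, so let your own measurement decide.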